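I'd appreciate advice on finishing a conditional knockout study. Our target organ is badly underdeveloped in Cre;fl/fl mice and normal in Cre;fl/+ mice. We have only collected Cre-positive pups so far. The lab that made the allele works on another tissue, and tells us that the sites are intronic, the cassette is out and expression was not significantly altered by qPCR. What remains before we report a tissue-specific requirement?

Start keeping your Cre-negative fl/fl pups, and examine both the organ and its protein. An allele with that description can still be close to null, because introns can matter for expression and qPCR does not measure protein. In that case, mice with two copies would be affected whether or not they inherited Cre.

Compare these pups with fl/+, Cre;fl/+ and Cre;fl/fl littermates of the same age. At a stage when the tissue is still present, probe consecutive sections for transcript and protein, confirming that the antibody distinguishes paralogs. As supporting checks, look for known null defects elsewhere and mate Cre-free heterozygotes together. If well under 25% of weanlings are homozygous, genotype embryos.

You can make your claim if the Cre-negative homozygotes have normal protein and anatomy, with a reporter defining where Cre acted. Should they be mildly affected, disclose that and claim only the added defect. Should they look like your knockouts, you have a constitutive hypomorph, and will need tissue-specific rescue or another allele to learn where the gene works.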